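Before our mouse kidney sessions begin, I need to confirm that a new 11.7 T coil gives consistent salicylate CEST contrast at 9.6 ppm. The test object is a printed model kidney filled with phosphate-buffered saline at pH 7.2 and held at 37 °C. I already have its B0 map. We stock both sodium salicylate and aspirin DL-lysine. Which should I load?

Load sodium salicylate. In a living mouse, aspirin DL-lysine can give stronger kidney contrast because esterases quickly convert it and it appears to be delivered better. Your model contains only buffer, so there are no esterases and no delivery step to improve. Aspirin would stay largely silent while it slowly hydrolyzed.

Dissolve the salicylate at a known concentration, recheck the pH, and collect saturated (Mz) and unsaturated (M0) images. Calculate 1 − Mz(+9.6 ppm)/M0, subtract the buffer-only value, and repeat after repositioning to assess consistency.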